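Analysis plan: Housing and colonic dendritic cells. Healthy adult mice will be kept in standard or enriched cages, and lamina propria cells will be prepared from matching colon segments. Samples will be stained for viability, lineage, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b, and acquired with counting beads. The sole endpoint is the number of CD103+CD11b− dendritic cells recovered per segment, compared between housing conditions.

Flow counts arise by tallying every cell that fits a gate, so lookalikes matter only where they land. In the colon, CD64-negative macrophages land in the CD103−CD11b+ gate, which requires CD14 and CD26 together to resolve. Our endpoint is the CD103+CD11b− population, and those macrophages fall outside it.

We will therefore use standard gating. From live, lineage-negative CD45+MHCII+ cells, we will exclude Ly6C+ and CD64+ events, select CD11c+CD24+ cells, and count the CD103+CD11b− quadrant. Bead-derived totals will be compared without further correction, treating the cage as the experimental unit.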